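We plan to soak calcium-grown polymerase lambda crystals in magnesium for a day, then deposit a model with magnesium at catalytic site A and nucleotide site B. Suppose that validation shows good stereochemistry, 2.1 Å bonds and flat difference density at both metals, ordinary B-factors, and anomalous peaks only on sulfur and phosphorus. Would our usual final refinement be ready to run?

Naming a site after the latest solution can mislead when its previous occupant stays behind. In lambda, A can remain mostly calcium even with B exchanged and product present. But that would add scattering and lengthen the bonds, and you describe direct evidence against both at A itself. In particular, calcium gives a stronger anomalous signal than sulfur or phosphorus at usual data-collection wavelengths, so a map that shows those atoms would also reveal a calcium-rich site. The short bonds then favour magnesium over sodium.

With those results, go ahead. Keep magnesium at both sites, finish refinement as usual, and deposit the model.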